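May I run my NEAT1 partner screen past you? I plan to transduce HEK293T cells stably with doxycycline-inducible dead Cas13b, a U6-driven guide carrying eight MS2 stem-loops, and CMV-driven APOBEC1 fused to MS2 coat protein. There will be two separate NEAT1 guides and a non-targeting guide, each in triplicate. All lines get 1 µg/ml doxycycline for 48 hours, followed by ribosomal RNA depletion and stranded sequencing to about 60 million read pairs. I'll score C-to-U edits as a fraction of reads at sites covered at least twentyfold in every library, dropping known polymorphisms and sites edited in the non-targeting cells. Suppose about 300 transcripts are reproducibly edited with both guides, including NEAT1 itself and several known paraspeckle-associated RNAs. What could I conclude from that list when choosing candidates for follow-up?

You could treat it as a credible list of RNAs that spend time near NEAT1, and it is a sound basis for choosing follow-up candidates. Proximity here includes sharing a paraspeckle or a protein partner, so it needn't mean base-pairing.

The thing I'd wonder about is the constitutive APOBEC1 fusion, which will be editing RNA before you add doxycycline and whether or not it is tethered. Could that generate 300 hits? It would have to edit those sites consistently in both NEAT1 lines while sparing them in the non-targeting line. Yet all three have the same editor construct, MS2 scaffold and induction, and you discard sites edited in the control. Requiring coverage in every library also stops a site looking specific simply because its transcript was missing from the control. At twenty reads, weak background could go unseen in one library, but across triplicates that should mainly affect a few marginal calls. It is a poor explanation for the list as a whole.

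The positive evidence fits together, too. Two different spacers are unlikely to share many off-target RNAs, so their agreement points to their common target. Editing of NEAT1 shows that the machinery reached it, and recovering known paraspeckle RNAs shows that it reports on the expected neighbourhood.

I'd rank candidates by the size of the editing increase, agreement between guides and replicates, and the number of supporting sites. Editing also depends on sequence context and RNA lifetime, so that ranking reflects confidence more than binding strength, and absence from the list doesn't exclude an RNA. Take a handful of the strongest new candidates, with a known paraspeckle RNA as a benchmark, into two-colour single-molecule FISH with NEAT1.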